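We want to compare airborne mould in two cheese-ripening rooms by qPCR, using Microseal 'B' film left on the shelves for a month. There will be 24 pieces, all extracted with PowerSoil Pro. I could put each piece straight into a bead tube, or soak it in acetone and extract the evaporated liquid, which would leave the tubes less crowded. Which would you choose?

The difference that matters is whether you throw away the collecting surface before you have its DNA. Doing so assumes that the material lets go, survives the transfer and arrives in a state that you can purify. A failure at any of those points is invisible, because all you see is a low number.

In your second option the film is thrown away and the acetone residue is trusted to represent it. That residue can give no qPCR signal at all, even from film that certainly carries spores, although which stage is at fault is unknown. Two quite different rooms could both appear clean, and your month's samples would be gone.

Choose the first option. Beating the film gives about as much DNA as the same spores added by pipette, as long as the glue stays intact. Microseal 'B' holds up, but don't substitute carbon tape, which sheds clumps and can give no signal. To manage the crowding, cut pieces to 3 × 1 cm and curl them until just the edges meet, leaving the adhesive open to the beads. Beat in 800 µL of lysis buffer at 4.5 m/s, for two rounds of three 45-second bursts, and chill on ice after each round.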